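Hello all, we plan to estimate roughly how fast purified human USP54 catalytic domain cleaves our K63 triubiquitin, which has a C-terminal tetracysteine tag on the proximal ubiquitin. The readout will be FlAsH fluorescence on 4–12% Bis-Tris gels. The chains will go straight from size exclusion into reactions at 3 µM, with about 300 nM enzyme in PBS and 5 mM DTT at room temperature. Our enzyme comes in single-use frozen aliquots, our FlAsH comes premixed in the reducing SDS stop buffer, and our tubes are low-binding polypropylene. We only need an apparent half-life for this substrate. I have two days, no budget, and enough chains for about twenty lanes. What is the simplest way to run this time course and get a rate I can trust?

The main unknown is the timescale. Substrate exceeds enzyme by 3 µM ÷ 0.3 µM = 10-fold, so half is consumed after about five turnovers per enzyme. An assumed rate of one turnover per minute gives 5 ÷ 1 = 5 minutes, whereas 0.1 per minute gives 5 ÷ 0.1 = 50 minutes. Either is plausible, which favours doubling intervals over evenly spaced samples.

Detection should be adequate. A 5 µl sample contains 5 µl × 3 µM = 15 pmol of tag, normally enough to follow well past half-depletion. Each chain carries one tag, so fluorescence counts molecules without a length correction. Further cleavage of diubiquitin complicates product appearance, but any first cut removes triubiquitin, making its loss the appropriate measurement.

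Tag oxidation could weaken labelling, but both reaction and stop buffer are reducing. FlAsH cannot alter cleavage because it arrives with the SDS. Single-use aliquots avoid repeated thawing, and low-binding tubes make adsorption an unlikely problem. Partial saturation or product inhibition could make the decay non-exponential, but the halfway time would still be a valid apparent half-life at these concentrations.

An ordinary single-tube time course is therefore the right plan. Prepare a 55 µl reaction, start it with enzyme, and transfer 5 µl into stop buffer at 0.5, 1, 2, 4, 8, 16, 32, 64 and 128 minutes. Use an equal amount of enzyme-free substrate as time zero. Process all ten samples identically, run them on one gel and image below saturation. Plot triubiquitin as a fraction of the total tagged-band fluorescence in each lane, and read off where it falls to half its starting value.

On day two, use the remaining ten lanes for a repeat with a fresh enzyme aliquot, centring the times on that estimate. The first run is likely to bracket the half-life, and the pair should give a value good to well within twofold.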